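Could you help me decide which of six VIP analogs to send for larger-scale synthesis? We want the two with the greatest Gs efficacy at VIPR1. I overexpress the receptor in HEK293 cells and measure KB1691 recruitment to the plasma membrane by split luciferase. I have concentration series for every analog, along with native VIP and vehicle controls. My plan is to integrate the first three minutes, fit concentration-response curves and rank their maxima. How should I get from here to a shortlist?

Repeat the concentration series with Gq/11 inhibited before you order anything. VIPR1 activates both Gs and Gq/11 at the plasma membrane, and KB1691 reports a signal from each. The Gq/11 portion comes early and fades quickly, so your three-minute window is particularly exposed. An analog could top your list because it activates Gq/11 well, and your vehicle wells would give no warning.

1. Harvest the cells about a day after transfection, pellet them for 3 minutes at 500 × g, and resuspend them in your assay buffer with 5 µM coelenterazine-h.
2. Make two pools. **Put 1 µM YM-254890 in one**, and match its 0.1% DMSO in the other.
3. Load white plates at 100 µL per well and allow 30 minutes at 37°C. Keep the inhibitor at 1 µM until the final reading.
4. Collect a 5-minute baseline at 30-second intervals. Add the analog series, VIP series or vehicle to wells from both pools, then collect another 30 minutes.
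5. Divide each well's signal, L, by its baseline average, L₀. For every dose in each pool, compute ΔLum = mean(L/L₀, peptide) − mean(L/L₀, vehicle).
6. Look over the paired time courses, then choose one integration window for all peptides.
7. Fit the areas from the YM-254890 pool against concentration. Express each fitted maximum as a percentage of the VIP maximum from that same pool.
8. Repeat with independent transfections and shortlist the two highest, allowing for uncertainty in the fits.

Subtracting inhibited ΔLum from DMSO ΔLum also gives you an approximate Gq/11 component, subject to pathway crosstalk. Please don't use VIP's value to correct all your old curves. The effect is established only at high agonist concentrations, and its share may change with dose and analog. Your paired plates will show whether it does.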